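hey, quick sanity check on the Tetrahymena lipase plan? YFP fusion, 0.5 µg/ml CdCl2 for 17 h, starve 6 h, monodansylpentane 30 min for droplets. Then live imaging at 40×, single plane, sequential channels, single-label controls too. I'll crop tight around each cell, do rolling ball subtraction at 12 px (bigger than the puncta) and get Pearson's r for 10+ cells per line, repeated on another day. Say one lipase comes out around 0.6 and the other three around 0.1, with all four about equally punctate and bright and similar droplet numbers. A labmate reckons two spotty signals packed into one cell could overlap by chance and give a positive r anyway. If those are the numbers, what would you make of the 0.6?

I'd read the 0.6 as real, substantial colocalization of that lipase with lipid droplets, with little or none for the other three.

For your labmate's explanation to work, crowding alone would have to produce that much correlation. But Pearson's r measures whether the channels vary together around their means, so independently scattered spots average near zero even though some overlap. Sharing a cell outline can push it upward, though your tight crop and background subtraction limit that. More usefully, your other three lipases show how large those effects are here. They have similar puncta, brightness and droplet numbers, and go through the same processing, so they have the same opportunity for accidental overlap, and they only reach 0.1. Chance won't lift just one line to 0.6 across ten or more cells and a second day.

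Plot the per-cell values for all four lines, marked by day, alongside representative merges and your single-label controls. You can say that this fusion localizes at least partly to droplets in starved cells, at the resolution of your imaging.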